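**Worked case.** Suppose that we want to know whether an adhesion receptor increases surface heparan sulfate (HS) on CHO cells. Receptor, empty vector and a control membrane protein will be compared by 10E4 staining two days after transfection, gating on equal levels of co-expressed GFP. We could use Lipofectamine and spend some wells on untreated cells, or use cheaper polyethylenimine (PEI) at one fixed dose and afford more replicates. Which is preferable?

**Analysis.** Uneven transfection efficiency is the familiar concern, but the GFP gate restricts the comparison to similarly transfected cells.

Consider instead that the delivery vehicle attaches to the very molecule being counted. When a procedure depresses a readout, anything that resists the procedure seems to elevate it. Holding the dose constant is no defence, because the groups differ in their response to that dose.

PEI binds HS proteoglycans and promotes their internalization. In HEK293T cells, ephrin-B1 appears to offset the resulting loss, probably by slowing uptake, although the evidence is thin. For another protein in CHO cells, this is only grounds for suspicion. If it applies, both controls would fall while the receptor sample stayed high, and we would wrongly credit the receptor with raising resting HS. Extra replicates would only make us more confident of the error.

**Decision.** Choose the first design, since matched PEI cannot separate protection from a true increase. Harvest all wells together without trypsin, and begin by comparing empty vector with untreated cells. Cationic lipids can also engage proteoglycans, so if Lipofectamine lowers staining, switch to electroporation or stable inducible expression.

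Once the baseline is verified, a receptor signal above both controls and untreated cells supports a real rise. If PEI is also used, run all three plasmids with it in parallel and confirm similar surface expression of the receptor. An advantage that appears only with PEI, and merely approaches the untreated level, should be reported as PEI-dependent.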